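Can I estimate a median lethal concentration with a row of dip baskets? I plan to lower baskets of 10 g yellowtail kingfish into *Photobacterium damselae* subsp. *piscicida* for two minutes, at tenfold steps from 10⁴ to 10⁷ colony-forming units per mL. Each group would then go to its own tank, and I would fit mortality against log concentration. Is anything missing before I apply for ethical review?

A hasty fit would give you a meaningless estimate and make a bacterium that kills readily by injection look mild. It gets through kingfish skin and mucus poorly, so two-minute dips kill some fish without any consistent trend across your range.

Include a tail cut in your ethics application. Once it is approved, anesthetize each fish, make one 1–2 mm scalpel cut on the tail, and dip for two minutes. With the isolate for which this is known, mortality in 10 g kingfish then rises with concentration. Fit your curve to cut fish, and report the estimate as applying to wounded immersion.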